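Fluid intake minus urine output is supposed to tell exercise physiologists how well a drink restores body water. Poorly absorbed milk drinks score too well, because the figure includes water that passes out through the bowel. Any total will exaggerate one component if its other contributors go unmeasured.

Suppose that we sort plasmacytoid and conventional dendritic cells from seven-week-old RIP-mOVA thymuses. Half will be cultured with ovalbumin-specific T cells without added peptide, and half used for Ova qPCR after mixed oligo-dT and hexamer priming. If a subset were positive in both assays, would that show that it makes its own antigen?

The qPCR value is also a sum. Sense RNA corresponds to water truly retained, and any antisense RNA to the bowel losses counted with it. We could overestimate message and wrongly reject transfer from epithelium.

The antigen's source would remain open. RIP-mOVA gives signal in multiple presenting subsets, possibly through antisense, whereas RIP-OVAhi gives it only in mature medullary epithelial cells. Neither promoter nor chimera results establish restriction, so test each line and strand:

1. Include mature medullary epithelium and matching nontransgenic cells.
2. Reverse transcribe separately with reverse primer (sense), forward primer (antisense) and no primer. Use tagged primers if self-priming is substantial.
3. Quantify both strands against standard curves, and validate by in situ hybridization for sense RNA.
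4. Claim transfer only for cells that present antigen while lacking sense transcript.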